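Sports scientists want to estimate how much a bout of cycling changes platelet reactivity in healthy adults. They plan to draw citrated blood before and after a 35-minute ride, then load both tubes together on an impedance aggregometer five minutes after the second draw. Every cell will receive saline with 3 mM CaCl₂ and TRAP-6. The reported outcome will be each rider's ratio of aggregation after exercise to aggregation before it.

The two tubes will be about 40 and five minutes old when they are loaded, and that difference enters the ratio.

Write each measurement as M = R × f, where R is the rested response in that diluent and f depends on sample age and diluent. Dividing one measurement by the other gives:

Observed ratio = true ratio × f(5 minutes) / f(40 minutes).

With calcium, f is about 0.7 at five minutes and near 1 after resting. A ride that changed nothing would therefore seem to suppress aggregation by roughly 30%. Sharing a diluent and a run does not cancel this error.

To cancel it, test each tube at the same delay after its own draw. Preferably, wait 30 minutes and keep the calcium, which helps rested blood. If testing must be immediate, run each tube at five minutes in plain 154 mM NaCl, whose response is already full and appears higher than the calcium response.

Do not simply divide by 0.7, because that factor is approximate and may differ after exercise. Check it by running split samples in both diluents at five and 30 minutes.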